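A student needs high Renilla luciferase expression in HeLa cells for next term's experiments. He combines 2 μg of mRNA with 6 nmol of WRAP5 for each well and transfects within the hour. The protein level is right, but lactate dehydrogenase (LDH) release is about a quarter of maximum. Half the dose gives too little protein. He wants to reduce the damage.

**Question 1. Must the same amount of peptide always cause the same damage?**

No, because particle age also matters. A dose that is harsh when freshly mixed can cause little leakage after one to three months of cold storage and still express well. Free peptide may dwindle over time, though that explanation is unproven.

**Question 2. What should he do now?**

He should assemble his usual particles and hold them at 4 °C for about a month, as nobody knows whether a shorter wait is enough. He should also reserve peptide and frozen mRNA for a fresh control, and check by light scattering that the stored particles measure 50–90 nm before use.

**Question 3. How will he know whether waiting helped?**

The size of the benefit is uncertain, so he must put both ages on the same plate and blot. At 24 hours, he calculates 100 × (treated − untreated) ÷ (fully lysed − untreated) from the LDH readings. Success means a lower value, ideally well below 20%, with enough luciferase. If luciferase disappears too, he should suspect lost material.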